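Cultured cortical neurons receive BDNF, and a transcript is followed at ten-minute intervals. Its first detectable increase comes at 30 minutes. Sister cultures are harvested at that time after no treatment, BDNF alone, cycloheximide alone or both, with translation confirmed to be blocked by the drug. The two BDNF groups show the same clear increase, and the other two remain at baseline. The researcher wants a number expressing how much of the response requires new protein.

Begin with what an RNA measurement contains: the starting amount, plus everything synthesised, minus everything degraded.

Let U be the untreated level and S the level with BDNF, both on a linear scale. The stimulus contributes S − U. If B is the level with both agents, the increase surviving the block is B − U. Dividing gives the surviving fraction, so the fraction lost is

I = 1 − (B − U)/(S − U).

If cycloheximide alone gives level C and acts additively, the numerator becomes B − C. Here C equals U, so both forms agree.

Because abundance reflects the whole preceding interval, a late harvest can combine early suppression with prolonged accumulation and return an I near zero. That requires time between the first rise and the harvest. These neurons were collected at the first rise, leaving essentially no such interval.

The ordinary interpretation therefore holds. Since B matches S, I is approximately zero, below the working cutoff of 0.2. The response shows no detectable need for new protein, and the transcript is immediate early.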